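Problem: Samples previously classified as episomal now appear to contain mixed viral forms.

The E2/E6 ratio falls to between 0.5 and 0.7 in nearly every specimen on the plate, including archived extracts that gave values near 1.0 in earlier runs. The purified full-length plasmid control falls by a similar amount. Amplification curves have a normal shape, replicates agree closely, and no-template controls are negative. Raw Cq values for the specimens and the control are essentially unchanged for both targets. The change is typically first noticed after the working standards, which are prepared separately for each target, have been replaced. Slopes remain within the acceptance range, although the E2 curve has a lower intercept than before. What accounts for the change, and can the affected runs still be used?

The likeliest cause is that the new E2 working standard contains more template than its assigned value. It amplifies earlier and lowers the intercept, so an unchanged specimen Cq converts to too few E2 copies. An intercept drop of about 0.5 to 1 cycle would explain ratios of 0.7 to 0.5. The specimens have not changed, since their raw Cq values are stable and the plasmid, which carries the genes in equal numbers, shows the same fall.

The error probably arose in diluting or quantifying the stock, or in the copy number calculation, for example by using the wrong construct length. Check the preparation records and the values entered in the software. Compare the E6 intercepts too, because a weak E6 standard would raise that intercept and depress the ratio further.

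To confirm, reanalyze an affected run with the earlier curves, using the same threshold settings. The plasmid and archived extracts should return to about 1.0. Then run the old and new standards beside a freshly quantified plasmid dilution series on one plate. If the old standards are gone or the results disagree, digital PCR can assign the concentrations.

The affected runs are usable after recalculation, but the mixed classifications should be withdrawn and any issued reports corrected. Either assign the E2 standard its verified concentration or divide each specimen's ratio by the plasmid ratio from the same plate. The second approach requires similar slopes and corrects only the ratio, so absolute E2 loads still need a verified curve. Document the correction, and retest a few specimens to validate it, along with any near the cutoff or from plates lacking the control.

For future runs, make both curves from one dilution series of linearized full-length plasmid, so that concentration errors cancel in the ratio. Store single-use aliquots with carrier in low-binding tubes, overlap each new lot with the old, and set acceptance limits for the intercepts and plasmid ratio.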